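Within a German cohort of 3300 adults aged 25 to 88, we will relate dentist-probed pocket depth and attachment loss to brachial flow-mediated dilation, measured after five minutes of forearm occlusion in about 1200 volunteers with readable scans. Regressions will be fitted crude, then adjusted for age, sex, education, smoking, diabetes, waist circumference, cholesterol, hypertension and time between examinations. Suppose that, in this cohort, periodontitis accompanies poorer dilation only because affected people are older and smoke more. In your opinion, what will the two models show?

Let's draw arrows from age and smoking to both the gums and the artery, with none between those two. The probe records pocketing and accumulated loss of support. The ultrasound records percentage widening after cuff release, which depends on endothelial signalling, the flow stimulus and starting diameter. Older people and smokers tend to have worse gums and less dilation, so we get an association even if gums do nothing to arteries. Attachment loss should show it especially clearly because it accumulates with age.

Could that signal survive adjustment? It could if we described age or smoking poorly, for example with broad age bands across 25 to 88, or a simple smoker label. But age is known precisely and is probably the dominant confounder, and ordinary smoking categories capture much of the smoking effect. We would expect any remainder to be small beside the crude association and hard to distinguish from noise in 1200 scans. A flexible age term and pack-years, if available, would reduce it further.

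What about scanning only 1200 of 3300? Volunteers with readable images may be younger, leaner and healthier, but selection on those measured characteristics is largely handled by our covariates. To manufacture a sizeable association, inclusion would have to depend strongly on both gum status and dilation among otherwise similar people. Nothing here suggests that, so selection mainly limits whom we can generalize to.

Under your supposition, we should see poorer dilation with deeper pockets and greater attachment loss in the crude model. In the adjusted model, the coefficients should shrink to around zero, with confidence intervals most likely spanning it, and age and smoking should account for nearly all of that change.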